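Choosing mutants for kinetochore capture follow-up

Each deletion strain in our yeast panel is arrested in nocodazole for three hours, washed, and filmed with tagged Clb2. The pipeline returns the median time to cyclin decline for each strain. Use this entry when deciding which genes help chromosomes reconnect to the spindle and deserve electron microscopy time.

1. Relabel the output "APC/C activation time", because a fast strain may simply escape the checkpoint readily. Washout may promote such slippage, and even in wild type it can account for over half of complete degraders.
2. Reimage candidates and wild type from G1 with Mad2-GFP and Clb2-mCherry, because that estimate may not transfer between strains or protocols.
3. Score slippage when Mad2 localization at the start of Clb2 decline exceeds 1.1 times its G1 maximum, since lingering Mad2 suggests unfinished attachment.
4. Choose genes using Mad2 clearance and slippage frequency together, so that escape is not credited as capture.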